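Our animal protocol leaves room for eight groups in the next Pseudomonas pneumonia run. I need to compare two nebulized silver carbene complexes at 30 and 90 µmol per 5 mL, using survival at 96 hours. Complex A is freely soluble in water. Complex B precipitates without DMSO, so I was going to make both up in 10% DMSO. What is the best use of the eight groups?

Keep A in sterile water. DMSO seems able to strip a soluble silver complex of most or all of its high-dose benefit, so your plan could make A look worst at its best dose. Find the lowest DMSO percentage that holds B at 90 µmol, then run these groups together:

- Two groups receive A in water, one at each dose.
- Two receive B in the DMSO vehicle, one at each dose.
- Two are infected shams, one for each vehicle.
- Two are bridges, receiving A in the DMSO vehicle at each dose.

If you lose a group, give up the 30 µmol bridge.

Express each benefit as survival above the matching sham. For each dose of A, subtract the water benefit from the DMSO benefit and attach a confidence interval. The evidence for this interaction is thin, so these bridges are your own check. Matching shams or a nonsignificant dose-by-vehicle term in small groups will not rule it out. If A performs differently in the two vehicles, report A in water versus B in DMSO as a comparison of formulations.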